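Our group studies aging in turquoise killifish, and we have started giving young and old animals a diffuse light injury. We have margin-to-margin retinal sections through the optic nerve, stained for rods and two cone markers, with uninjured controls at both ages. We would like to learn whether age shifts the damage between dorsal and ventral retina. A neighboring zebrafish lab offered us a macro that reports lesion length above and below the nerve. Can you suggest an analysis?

Change the macro's origin to the point halfway along the retinal arc. In zebrafish, the nerve is ventral enough that splitting there can turn a mainly ventral rod lesion into a dorsal one. I cannot vouch for the killifish offset, so record both landmarks at each age. Against age-matched controls, mark each subtype's lesion with a fixed threshold. Measure the damaged arc length on either side of the halfway point, divide each by half the total arc, and compare the within-fish dorsal-minus-ventral differences between ages, one subtype at a time.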